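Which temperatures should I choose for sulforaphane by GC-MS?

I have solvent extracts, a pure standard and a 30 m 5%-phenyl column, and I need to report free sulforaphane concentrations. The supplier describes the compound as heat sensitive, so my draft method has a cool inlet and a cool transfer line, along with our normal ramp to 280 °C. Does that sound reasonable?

Cooling both ends while keeping the normal ramp is the common choice, but it leaves sulforaphane unprotected where it spends minutes: inside the column. It can break down there at temperatures it survives briefly elsewhere.

Put your effort into the oven. Using 1.5 mL/min helium, start with a minute at 60 °C, then rise at 10 °C/min to 150 °C. Wait there for at least 14 minutes, until the whole peak has passed, before baking out at 280 °C.

An inlet at 225 °C with a 20:1 split should cost under 1%, whereas splitless injection can cost a fifth. The transfer line can stay at 290 °C.

To verify, acquire a full scan of your standard and follow the decomposition product, 3-butenyl isothiocyanate, at m/z 113. A narrow early peak comes from the inlet. A wide hump with the same spectrum leading up to sulforaphane comes from the column and means elution must be cooler.

This advice rests on limited work with standards. A quicker program may suit your column if neither the hump nor the response against an internal standard worsens.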